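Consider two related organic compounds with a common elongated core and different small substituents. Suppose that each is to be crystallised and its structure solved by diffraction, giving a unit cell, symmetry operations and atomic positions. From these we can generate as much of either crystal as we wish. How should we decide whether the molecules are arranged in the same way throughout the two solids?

The natural first move is to run XPac or Mercury's Crystal Packing Similarity tool at its defaults and accept a match. To see why that falls short, consider how a match arises.

A crystal is periodic, so a subset made of alternate molecules can itself repeat in three dimensions. Two crystals can share that subset while their intervening molecules differ, and XPac can then report 3-D similarity. Hence the first requirement: after running XPac on corresponding core atoms with default settings, see that the match contains every molecule. It also follows that we should compare cells in a common setting and investigate a doubled axis.

Mercury compares a finite cluster of neighbours. For very anisotropic molecules, all 15 default members can lie in one double layer, leaving the position of the next layer untested. Hence the second requirement: the overlay must visibly hold beyond that double layer. Allow molecular differences and overlay 20 molecules within 20% on distances and 20° on angles. If the cluster is still confined, use 30, computer capacity permitting.

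The geometry does not prove those numbers always sufficient. The paired procedure is workable for single-component chalcones with small substituents, but its performance elsewhere isn't established, and it has not been shown to yield fewer false matches than either default test.

Finally, both programs apply cutoffs to continuous differences, so borderline matches and near misses need inspection. Test a 15-molecule match by running 15, 20 and 30 at unchanged tolerances, with a known isostructural pair that should pass each time. An incomplete count could reflect packing or tolerances. View the unmatched molecules, rejecting isostructurality for obvious differences and reassessing near misses with slightly wider limits.

The decision follows. Clearly different stacking or intervening molecules permit only a claim of a shared layer or subset. When both requirements are met with a complete overlay, declare the crystals isostructural and state the atoms, tolerances, number matched and root-mean-square deviation.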